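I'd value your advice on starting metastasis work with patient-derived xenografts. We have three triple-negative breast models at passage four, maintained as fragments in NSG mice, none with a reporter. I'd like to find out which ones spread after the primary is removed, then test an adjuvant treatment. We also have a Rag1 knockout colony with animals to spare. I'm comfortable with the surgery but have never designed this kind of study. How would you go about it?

I'd run an untreated resection pilot of all three models in NSGs, then test treatment in the best one. Rag1 knockouts retain NK cells and, on a B6 background, accept human tissue poorly, so a negative result would tell you little. I'd also skip the reporter for now, since labelling costs passages and can select subclones.

Implant 2 mm fragments into the fourth mammary fat pad of about ten females per model, aged six to eight weeks. Bank spare tissue, check identity by STR and exclude lymphoma with human CD45 staining. Measure twice weekly and resect each tumour at about 500 cubic millimetres, taking the surrounding fat pad to limit regrowth. Expect surgery dates to spread over weeks.

Necropsy three mice per model about six weeks after resection, and follow the rest to 12 to 16 weeks, or earlier humane endpoints such as weight loss or laboured breathing. Collect lungs, liver, nodes, brain and hindlimb bones. Tie off and freeze one lung lobe for human Alu qPCR, then inflate the rest with formalin for step sections stained for human mitochondria. Include tumour-free mouse tissue to set background, as Alu assays readily pick up human contamination.

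Choose a model with metastases in roughly 70 percent or more and little local recurrence. If none qualifies, resect later within your limits, extend follow-up or obtain an established metastatic PDX. Tail vein injection of dissociated cells is another fallback, but only tests colonisation.

For the adjuvant study, randomise at resection, balancing tumour weight and time to surgery, and start drug or vehicle about a week later. Use lung burden at a fixed interval after surgery, scored blind, as your primary endpoint, and record local recurrences separately because they can reseed. Power from the pilot, expecting 12 to 15 per arm plus 20 percent for losses. Check tolerability first, since NSGs are unusually sensitive to radiation and some DNA-damaging drugs.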